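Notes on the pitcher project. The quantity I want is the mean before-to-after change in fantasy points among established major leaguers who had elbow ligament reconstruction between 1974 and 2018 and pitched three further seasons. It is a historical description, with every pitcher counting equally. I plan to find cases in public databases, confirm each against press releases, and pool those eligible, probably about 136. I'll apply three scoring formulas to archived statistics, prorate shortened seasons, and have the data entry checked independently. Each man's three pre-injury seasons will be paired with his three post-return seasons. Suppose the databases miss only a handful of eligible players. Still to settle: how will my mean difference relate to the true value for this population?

Because nearly every eligible pitcher is included, the calculation is close to a census, and any error must come from how the records are collected and processed.

Pooling four decades could let one era dominate, and recent years probably will, since the operation became much more common. However, the target gives every pitcher equal weight, so those years dominate the true value to the same degree. Different patterns across eras would be interesting without biasing this mean.

Confirmation against press releases verifies cases, but it also filters them, potentially removing older or less prominent players. Such losses should be few among established major leaguers, especially if contemporary news reports are accepted. If five of 141 pitchers were missing and their changes differed from the rest by a full standard deviation, the mean would move by only about 0.035 standard deviations.

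Prorating corrects for shortened schedules, but it also magnifies chance variation, by a factor of 2.7 for 2020. Only a minority of seasons are affected, and each is averaged with two others, so the effect on the pooled mean should be small. The scoring formulas simply define three versions of the outcome, and checked data entry should add negligible error.

The mean difference should therefore lie very close to the true population value under each formula, with schedules prorated as specified. Aging, regression toward the mean and the exclusion of pitchers who never returned would matter for estimating the effect of surgery, but they do not bias this historical description.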